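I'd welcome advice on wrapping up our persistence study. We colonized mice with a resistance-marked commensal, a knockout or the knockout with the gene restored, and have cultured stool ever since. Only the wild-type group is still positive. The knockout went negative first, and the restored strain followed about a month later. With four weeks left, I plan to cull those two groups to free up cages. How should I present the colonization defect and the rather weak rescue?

The two groups you plan to cull are the ones whose colonization status you don't know. Stool reports shedding, and a strain can be missing from it for a couple of months while gut contents hold one or two logs more than the stool detection limit. Your restored strain could even be at wild-type levels internally.

Keep all groups for the remaining four weeks. On the last day, collect stool, then harvest contents from each animal's proximal small intestine, ileum, cecum and colon without carryover. Weigh and homogenize them individually, and plate dilutions on your usual selective agar.

For each site, present CFU/g, detection limits and the proportion of mice positive. Verify isolates from stool-negative mice, and use a chromosomal marker to check for plasmid loss if your resistance is plasmid-borne. Then describe rescue of shedding time, internal load and regional pattern individually.

How often hidden carriage occurs is poorly known, so your plates must decide. Without them, you can claim only shortened shedding and its partial rescue.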